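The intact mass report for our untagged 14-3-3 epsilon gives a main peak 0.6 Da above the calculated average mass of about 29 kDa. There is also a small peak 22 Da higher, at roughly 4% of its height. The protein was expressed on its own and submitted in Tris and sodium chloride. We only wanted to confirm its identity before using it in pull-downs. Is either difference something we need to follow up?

No, neither needs following up. The result confirms the identity of your protein, and you can go ahead with the pull-downs.

- The 0.6 Da difference is about 20 ppm at 29 kDa. Agreement within about 1 Da is normal for a deconvoluted average mass at this size, given calibration, peak fitting and small differences in the atomic weights that calculators use.
- The peak 22 Da higher is a sodium adduct, in which a sodium ion replaces a proton. It forms during electrospray, and 4% is unremarkable for a sample submitted in sodium chloride. It doesn't represent a second species in your tube.

The changes that would have mattered are much larger. Truncation would remove at least a residue's worth of mass, loss of the initiator methionine would subtract 131 Da, and phosphorylation would add 80 Da. Your main peak matches the sequence as you calculated it, so there is no reason to resubmit or pay for peptide mapping.

For your records, you could write that the observed mass agreed with the calculated mass to within 1 Da, with a minor sodium adduct. If you ever want a tidier spectrum for a figure, exchanging a small aliquot into ammonium acetate or asking the facility for a longer desalting wash should shrink that peak.

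Your stock can stay in Tris and sodium chloride. The one exception is if you plan to couple this untagged protein to NHS-activated or cyanogen bromide beads, in which case exchange it into HEPES or bicarbonate first, because Tris competes for the reactive groups.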